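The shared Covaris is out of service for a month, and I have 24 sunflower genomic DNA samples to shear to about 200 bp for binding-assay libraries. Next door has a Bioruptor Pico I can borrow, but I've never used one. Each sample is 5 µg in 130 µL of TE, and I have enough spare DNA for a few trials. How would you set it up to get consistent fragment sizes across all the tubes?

I would use 0.65 mL Bioruptor Pico tubes at 4 °C, with 30 seconds on and 30 seconds off, and choose the cycle number from a trial. Expect roughly 10 to 15 cycles for 200 bp.

1. Use 100 µL per tube, the usual volume for that size. To shear all 5 µg, bring each sample to 200 µL with TE and split it in two. Check that the tubes match your neighbors' holder.
2. Precool the bath and check its water level. Mix viscous DNA thoroughly, spin down and chill on ice for ten minutes.
3. Test 8, 12, 16 and 20 cycles on spare DNA at the same concentration. Use separate tubes, since withdrawing aliquots changes the shearing.
4. Check sizes on a TapeStation, Bioanalyzer or 2% agarose gel, ideally beside an earlier Covaris sample.
5. Run the samples with every holder position filled, using water blanks as needed. Spin down every four or five cycles, because droplets on the walls escape shearing, and let the bath recool between batches.
6. Check every sample before library preparation, and give long ones two or three more cycles.

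If the distributions remain broad, apply the same double-sided bead selection to all 24, allowing for some DNA loss.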